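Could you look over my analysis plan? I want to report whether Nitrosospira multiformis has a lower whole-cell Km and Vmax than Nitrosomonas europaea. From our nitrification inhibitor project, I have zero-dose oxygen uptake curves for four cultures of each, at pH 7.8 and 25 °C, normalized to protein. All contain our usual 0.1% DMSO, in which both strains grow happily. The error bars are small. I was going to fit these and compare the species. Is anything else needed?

Yes, you need curves without DMSO. Cells can grow normally in 0.1% while their apparent Km and Vmax both drop by something like 10% to a third. Because N. multiformis appears to respond more strongly, the solvent could create or exaggerate the very difference you hope to report. Small error bars offer no protection against a shift shared by all replicates. Experience across labs is inconsistent, so check your own strains instead of borrowing a correction.

Here is what I would do.

1. Relabel your current estimates as measured in DMSO and probably low. Decide now how much bias you could accept, keeping it well below the species difference you care about.

2. Grow and wash about four independent cultures of each strain. Assay part of each without solvent and part with 0.1% DMSO in the same session, increasing ammonium until the rate levels off. Including 0.05% and 0.2% will reveal any dose response.

3. Maintain pH 7.8 and 25 °C, and say which substrate form your Km describes. To convert total ammonium to free ammonia, multiply by 1/(1 + 10^(pKa − pH)). With a pKa of 9.25, your factor is about 0.034.

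4. Fit v = Vmax × S/(Km + S) to every curve individually. Form within-culture ratios, with DMSO in the numerator, for both parameters. Don't rely on Vmax/Km, where the two decreases can cancel.

5. On the log ratios, compute mean ± t × SD/√n, using t = 3.18 for four pairs, and back-transform to get 95% intervals. Your old controls qualify for a species only if both intervals are wholly inside your tolerance. Failing to find a significant difference is not enough.

6. Compare the species using solvent-free means and confidence intervals across biological replicates. Present the DMSO effect as a separate result.

If you go on to study how the inhibitors act, prepare them directly in medium where they dissolve. Where they won't, keep DMSO low and constant, and run controls both with and without it.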